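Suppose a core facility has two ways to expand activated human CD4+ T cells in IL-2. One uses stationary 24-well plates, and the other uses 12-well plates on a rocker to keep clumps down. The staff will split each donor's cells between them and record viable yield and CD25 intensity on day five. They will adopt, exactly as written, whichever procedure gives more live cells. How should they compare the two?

You may remember that days of rocking can leave these cells with less surface CD25 and ICAM-1, even when IL-2 is supplied, and that the wider wells might play a part. That matters when someone wants to say a difference arose because the cells stopped touching. Since findings vary from lab to lab, a person making that claim should check both markers in matched plates.

Now look at what our facility will do with its answer. It will adopt one whole procedure. The motion, the well size and any change in the cells' state all come with that procedure, so whatever they do to yield belongs in the result. Matching the plates would mean testing a procedure the staff have no plan to use.

The plain paired comparison is therefore right. Start both arms with the same number of cells, and for each donor take log2(rocked yield / stationary yield). Average those values and put a confidence interval around the mean. If it clearly favors one procedure, adopt that one, and if the yields are practically equal, take the more convenient.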